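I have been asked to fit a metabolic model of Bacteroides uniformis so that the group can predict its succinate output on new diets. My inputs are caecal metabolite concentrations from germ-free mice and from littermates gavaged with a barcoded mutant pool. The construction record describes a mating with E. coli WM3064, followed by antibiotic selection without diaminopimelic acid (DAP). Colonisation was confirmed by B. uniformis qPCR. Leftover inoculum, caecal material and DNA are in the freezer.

My fit would assign every change in succinate to one organism, so I need to know that only one was there. The qPCR cannot tell me, because it sees only its target. WM3064 probably tolerated the antibiotic, and any cells that outlasted DAP starvation went into an empty gut. E. coli both makes and consumes succinate, so I could get a convincing fit with the wrong parameters. I know of no reliable frequency for such carryover, so I should look.

First I'll plate the inoculum in air, with and without DAP. Colonies only with DAP would suggest donor, and colonies without it an escapee or another contaminant.

Even if nothing grows, I'll have the caecal DNA shotgun profiled with germ-free samples, blanks and a donor spike. Any E. coli signal needs confirming by donor markers and culture.

If only B. uniformis appears, I'll record the detection limit and start fitting. Otherwise these are mixed-community data, and I'll request measurements from mice given a pure culture before calibrating a single-species model.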